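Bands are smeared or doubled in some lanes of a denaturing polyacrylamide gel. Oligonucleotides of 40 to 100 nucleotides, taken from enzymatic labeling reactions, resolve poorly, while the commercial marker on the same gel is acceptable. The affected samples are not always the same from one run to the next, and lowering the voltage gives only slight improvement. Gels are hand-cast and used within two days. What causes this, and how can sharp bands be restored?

The likeliest cause is incomplete denaturation, made worse by salt and enzyme carried over from labeling. An acceptable marker largely clears the gel and buffer, and the changing pattern points to sample handling.

- Samples may be refolding or staying paired with a template. Add at least one volume of 95% formamide with 20 mM EDTA, heat at 95 °C for 3 minutes (70 °C for RNA) and load immediately. Pre-run for 30 minutes and keep the plates at 45 to 50 °C, since low voltage cools the gel and favors structure.
- Salt, magnesium and bound protein can smear bands. In urea loading buffer, salt also lets some guanine-rich DNA refold within minutes of cooling and run as an extra, faster band, even with EDTA present. Extract with phenol and chloroform, ethanol precipitate, wash with 70% ethanol and redissolve completely. A desalting column is quicker but leaves the enzyme.
- Urea leaching into the wells distorts lanes unpredictably. Flush each well immediately before loading, and load 5 µL or less.

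To distinguish these, run one troublesome sample untreated, freshly heated in extra formamide, and both cleaned and heated, in duplicate flushed wells. Add a lane of marker mixed with reaction buffer. Smearing of that marker implicates the buffer, while disagreement between duplicates implicates the wells or loading.

A sharp doublet that survives all this probably represents two real species, such as incomplete labeling or an extra added nucleotide. Compare it with the starting oligonucleotide and gel-purify the correct band.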